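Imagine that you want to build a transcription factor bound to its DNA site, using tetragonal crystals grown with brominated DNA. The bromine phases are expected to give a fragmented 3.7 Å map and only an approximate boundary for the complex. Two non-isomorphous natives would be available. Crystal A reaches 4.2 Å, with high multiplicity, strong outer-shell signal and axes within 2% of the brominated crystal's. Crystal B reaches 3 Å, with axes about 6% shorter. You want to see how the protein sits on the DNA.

Non-isomorphous crystals sample a molecule's transform differently, so averaging between them can improve phases.

**Which partner comes first?** Choose A. For a cubic two-domain protein, the close cell helps, while the better-diffracting, contracted cell reportedly produces unreadable maps.

**Does that hold for DNA complexes?** It needs testing. Compare connectivity after identical runs with A, B and no partner, keeping the better map if either partner helps.

**What follows if A wins?** Use each domain's averaged density as a separate molecular replacement model in B, and complete the complex at 3 Å.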